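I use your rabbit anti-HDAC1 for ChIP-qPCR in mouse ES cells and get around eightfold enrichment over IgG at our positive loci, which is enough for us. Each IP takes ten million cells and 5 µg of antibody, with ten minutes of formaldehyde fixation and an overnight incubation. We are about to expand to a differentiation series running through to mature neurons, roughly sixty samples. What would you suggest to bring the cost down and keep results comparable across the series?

The biggest saving will probably come from scaling down each IP. Try 1, 2.5 and 5 µg of antibody with chromatin from two and five million cells, alongside your current conditions. Choose the smallest combination that preserves both percent input and enrichment, then confirm it in neurons, where material will be scarcest. At 2.5 µg, sixty IPs need 150 µg instead of 300 µg.

For the series itself, I would do the following:

1. Reserve one antibody lot, with about 25% extra for repeats, and ask for bulk pricing. Ideally, titrate that same lot.
2. Keep fixation identical, using fresh formaldehyde for ten minutes and a 125 mM glycine quench. Fixing on the plate avoids dissociating neurons, so pilot that for all stages. Store pellets at -80°C.
3. Check shearing at each stage, aiming for 200 to 500 bp, and load equal chromatin by DNA mass. Neurons often need different sonication times.
4. Mix stages within each IP batch and include an aliquot from one large ES chromatin preparation to reveal drift.
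5. Keep an input for every sample, but run IgG only on a representative sample per stage. Report percent input, with two negative regions, because variable IgG background makes fold enrichment unreliable across stages.

Your ES cell positive loci may lose HDAC1 during differentiation, and HDAC1 itself generally falls as neurons mature while HDAC2 predominates. A western blot for both across the stages and a histone H3 ChIP on representative samples will help separate real loss from poor chromatin. If HDAC1 becomes scarce, even weak cross-reactivity with HDAC2 could supply the remaining enrichment, so check that it drops after HDAC1 knockdown in neurons before calling it HDAC1.

If the neuronal pilot is weak, try 2 mM DSG for 30 to 45 minutes before formaldehyde, since HDAC1 binds DNA indirectly. If you need to measure global changes, add a fixed proportion of Drosophila chromatin with its own spike-in antibody. Settle both before collecting, as they must apply to all sixty samples.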